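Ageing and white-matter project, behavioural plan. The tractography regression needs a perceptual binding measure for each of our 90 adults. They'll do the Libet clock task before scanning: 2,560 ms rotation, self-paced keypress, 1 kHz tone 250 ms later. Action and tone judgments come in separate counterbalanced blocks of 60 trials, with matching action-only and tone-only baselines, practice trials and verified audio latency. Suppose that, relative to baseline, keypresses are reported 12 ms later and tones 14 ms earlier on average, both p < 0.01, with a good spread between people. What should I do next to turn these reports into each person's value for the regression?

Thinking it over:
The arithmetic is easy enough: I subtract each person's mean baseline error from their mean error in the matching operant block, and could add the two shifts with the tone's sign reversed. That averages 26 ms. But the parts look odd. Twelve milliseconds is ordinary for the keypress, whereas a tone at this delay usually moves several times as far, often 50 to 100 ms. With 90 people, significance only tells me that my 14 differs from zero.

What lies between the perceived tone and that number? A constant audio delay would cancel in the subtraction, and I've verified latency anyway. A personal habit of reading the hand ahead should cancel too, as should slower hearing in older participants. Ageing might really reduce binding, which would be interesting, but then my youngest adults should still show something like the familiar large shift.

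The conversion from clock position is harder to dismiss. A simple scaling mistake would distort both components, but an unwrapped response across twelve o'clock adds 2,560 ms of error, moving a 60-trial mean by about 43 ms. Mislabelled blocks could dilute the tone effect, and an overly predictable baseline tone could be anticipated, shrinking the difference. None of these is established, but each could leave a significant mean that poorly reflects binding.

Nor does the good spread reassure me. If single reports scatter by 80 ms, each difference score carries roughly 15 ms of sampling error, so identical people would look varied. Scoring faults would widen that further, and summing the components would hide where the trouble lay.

Even with perfect scoring, though, must every report be about the event I asked for? Paired trials contain two events, and someone who occasionally gives the other one's time is off by about 250 ms, always inward. Baselines contain only one, so subtraction can't remove that. My shifts are 4.8% and 5.6% of the delay, which means about three such slips per block would produce both, and explain their similar size, with no perceptual change at all.

The means can't tell me whether that happened, so I'll go to each person's correctly wrapped, untrimmed trials. Using their baseline distributions, I'll fit a mixture in which some reports come from the other event, and compare it with no shift and with a causal-inference model of real attraction, checking by simulation that 60 trials can separate them. The regression gets the perceptual estimate, run with and without people best described by slips. Otherwise I risk mapping the white matter of attention lapses.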